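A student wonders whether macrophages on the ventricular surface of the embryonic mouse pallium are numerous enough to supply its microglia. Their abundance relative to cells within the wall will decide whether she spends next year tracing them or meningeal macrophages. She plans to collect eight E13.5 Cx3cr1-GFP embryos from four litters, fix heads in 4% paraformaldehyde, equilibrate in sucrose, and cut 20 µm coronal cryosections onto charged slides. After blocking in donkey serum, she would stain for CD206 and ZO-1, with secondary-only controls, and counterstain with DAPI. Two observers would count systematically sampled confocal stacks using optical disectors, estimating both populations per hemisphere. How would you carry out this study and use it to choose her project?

I start by asking whether both populations will survive processing equally well. Counting cells in cryosections works because surrounding tissue holds them in place. Microglia within the pallial wall have that support, but macrophages on the ventricular surface sit against a fluid-filled cavity, some only loosely attached. Fixing the whole head protects them initially, yet cerebrospinal fluid contains too little protein to form a dependable matrix around them. Once a section thaws and the mounting compound dissolves, they could float away during staining. Charged slides will retain some, but I cannot assume they will retain most.

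That loss would selectively lower the ventricular count and could wrongly send her toward the meninges. Optical disectors and two observers cannot recover missing cells, and the remaining tissue could look perfect.

Cell identity worries me less. Cx3cr1-GFP labels both populations, and CD206 can change after entry, but ZO-1 marks the apical boundary, so she can classify cells by position. Secondary-only controls address nonspecific secondary binding. Section shrinkage is manageable if she measures the final thickness for her disectors.

The inference needs care, though. A small surface pool that is rapidly replenished could supply many microglia, especially as they divide after entry. Entry may also have peaked before E13.5, leaving the surface depleted precisely because the route was used. Conversely, abundant surface cells might never enter.

I would make two changes. First, she should image GFP in a few fixed, cleared littermate heads with the ventricles unopened, comparing surface-to-wall ratios with those from cryosections and using the intact counts if sections show a deficit. Second, she should treat abundance as evidence of feasibility: a substantial pool would justify ventricular tracing, but a small one should not by itself decide for the meninges. I am fairly confident that selective loss is a real risk, though unsure of its size.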